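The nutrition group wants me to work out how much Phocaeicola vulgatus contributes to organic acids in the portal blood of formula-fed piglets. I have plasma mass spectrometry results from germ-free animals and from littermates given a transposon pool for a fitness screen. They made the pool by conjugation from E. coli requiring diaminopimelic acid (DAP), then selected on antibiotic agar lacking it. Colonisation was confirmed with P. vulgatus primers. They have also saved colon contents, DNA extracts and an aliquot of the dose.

Portal acetate carries no record of which bacterium made it, and those primers see only one. Could the mating partner be there too? Donors usually resist the transposon's antibiotic, and residual DAP or cross-feeding might sustain them until harvest. I don't know how likely colonisation is in piglets, so I need to measure it.

My priority is E. coli qPCR on the existing extracts, beside germ-free littermate DNA, extraction blanks and a donor-spiked sample. Positives will need donor-specific markers and culture, since DNA alone doesn't prove live cells. For those animals I'll get shotgun profiles and multiply each species' read fraction, corrected for genome size, by total cells per gram from flow cytometry.

I'll also culture the saved dose aerobically, with and without DAP. Blank plates from N library cells would only cap culturable donor at roughly 3/N with 95% confidence, so they can't replace testing the piglets.

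If the donor colonised, my estimate describes both organisms together. Isolating the P. vulgatus contribution would then take new animals given a pure culture or a verified donor-free pool.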